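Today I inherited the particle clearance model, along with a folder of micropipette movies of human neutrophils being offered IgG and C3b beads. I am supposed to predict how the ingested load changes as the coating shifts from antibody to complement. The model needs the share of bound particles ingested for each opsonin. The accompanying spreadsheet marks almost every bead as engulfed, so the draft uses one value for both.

That shared value worries me. Pipette-fed cells readily swallow C3b beads that often stay surface-bound in suspension, so I could be erasing the very effect I must predict. I'll use the movies only for mechanics.

I need freely shaken cells and fluorescent beads, with matched coatings below saturation. I'll chill each sample and quench outside beads in half. Background-subtracted means over all neutrophils give Q (quenched) and U (unquenched), and free beads give the equivalent ratio r. For each opsonin and donor, I'll fit the model to (Q/U − r)/(1 − r) at my incubation time.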